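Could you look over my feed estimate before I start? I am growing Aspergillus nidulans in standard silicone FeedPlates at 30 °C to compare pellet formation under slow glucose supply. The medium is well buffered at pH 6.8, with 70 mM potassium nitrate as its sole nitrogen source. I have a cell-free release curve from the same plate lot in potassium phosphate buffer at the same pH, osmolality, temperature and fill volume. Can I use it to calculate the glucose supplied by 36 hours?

Yes, use your curve. A matched buffer misleads with these plates when the real medium contains ammonium, which roughly halves measurable glucose delivery from about 20 mM upward. Your only nitrogen source is potassium nitrate, which causes no such reduction, and you have already matched the other conditions that matter.

Fit the linear part of your data to m = v × t + m0, with v as the release rate and m0 as the initial burst. Provided 36 hours lies within that range, insert it for t and report the resulting mass without an ammonium correction.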